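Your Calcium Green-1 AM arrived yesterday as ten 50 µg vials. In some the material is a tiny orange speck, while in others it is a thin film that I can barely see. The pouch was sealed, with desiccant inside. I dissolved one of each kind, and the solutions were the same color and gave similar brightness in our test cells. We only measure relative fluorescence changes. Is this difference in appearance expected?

Yes, that is expected. Fifty micrograms is very little material, and depending on how the solvent dries, it can collect into a speck or spread into a nearly invisible film. Your matching solution colors and cell brightness are good evidence that both forms are fine, and small differences in amount would have little effect on relative fluorescence measurements anyway.

Use the vials interchangeably, with the usual handling:

- Spin each briefly, then run anhydrous DMSO over the lower walls to collect any film. About 39 µL gives a 1 mM stock.
- Keep unopened vials dark and desiccated at −20 °C, and let them reach room temperature before opening, because moisture hydrolyzes AM esters.
- Freeze any remaining DMSO stock from your two test vials in tightly capped, single use aliquots and use those first. Make the aqueous loading solution fresh each time.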